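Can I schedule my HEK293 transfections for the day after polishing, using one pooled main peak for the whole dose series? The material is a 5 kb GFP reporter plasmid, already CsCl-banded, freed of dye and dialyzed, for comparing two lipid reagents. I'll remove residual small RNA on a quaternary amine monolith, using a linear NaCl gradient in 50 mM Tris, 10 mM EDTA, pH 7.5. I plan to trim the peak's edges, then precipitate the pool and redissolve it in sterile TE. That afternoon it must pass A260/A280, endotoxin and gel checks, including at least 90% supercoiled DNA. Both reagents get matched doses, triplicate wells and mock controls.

The plasmid reaches the monolith already banded, freed of dye and dialyzed, so the column has a modest job. Small RNA generally elutes before a 5 kb plasmid on a strong anion exchanger, and trimming the peak reduces overlap at some cost in yield.

Could anything from the gradient reach the cells? High NaCl and 10 mM EDTA would be unwelcome during lipid complex formation, but the eluate is not being used directly. Precipitation, with its ordinary ethanol wash, removes most of both, and sterile TE is a routine vehicle for transfection DNA. A plasmid this size should redissolve in time for the afternoon measurements.

Might pooling hide differences across the peak? Open circular and supercoiled forms can elute at somewhat different positions, which would matter if separate fractions supplied different doses or reagents. One mixed pool gives every well the same composition. The requirement for 90% supercoiled DNA also covers appreciable nicking during purification, because it applies to the final material.

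Endotoxin can accompany DNA through anion exchange, but it is being measured before use. Likewise, A260/A280 alone would not distinguish residual RNA from plasmid, but the banding, gradient and gel together make a substantial dosing error unlikely. Any small concentration error would be shared by both reagents.

Does the DNA need longer before use, or suffer from waiting overnight? It needs no recovery period once dissolved, and it is stable in refrigerated TE for far longer than a day. The quality results arrive before any complexes are made, so a failed preparation would cost little more than a set of seeded plates. Matched doses, triplicate wells and mocks then support the comparison you describe.

Yes, schedule the transfections for the following day and use the single pooled peak for the whole dose series, as planned.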